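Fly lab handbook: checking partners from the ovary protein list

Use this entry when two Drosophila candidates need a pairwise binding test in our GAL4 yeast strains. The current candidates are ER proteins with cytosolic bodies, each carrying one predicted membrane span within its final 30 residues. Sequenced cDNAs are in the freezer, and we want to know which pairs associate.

1. Clone each complete protein, including its stop codon, behind the GAL4 domains as bait and prey. Anchored proteins can activate these nuclear reporters, so make them your main test.
2. Run copies ending before the membrane span in parallel. Never rely on these alone, because losing the anchor can erase binding signals.
3. Include empty vectors and an unrelated ER tail-anchored protein to expose self-activation and stickiness.
4. Compare intact and shortened pairs, checking expression. The precedent is narrow and comes from plants, so establish anchor dependence for each fly pair.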